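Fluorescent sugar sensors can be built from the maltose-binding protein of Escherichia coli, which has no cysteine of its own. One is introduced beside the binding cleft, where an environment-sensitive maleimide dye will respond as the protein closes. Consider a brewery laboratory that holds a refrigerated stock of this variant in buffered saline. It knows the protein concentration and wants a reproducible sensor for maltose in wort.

Most workers would add TCEP, incubate with dye overnight and test for a maltose response. However, stored protein may be a disulfide dimer that TCEP leaves intact. Dye then accumulates slowly on lysines, and the product may still respond to ligand.

Reduction must therefore be seen before dye is added. Compare untreated and reduced samples by nonreducing SDS-PAGE, beginning with 10 mM DTT for 30 minutes at room temperature. Adjust until the band at twice the monomer mass is essentially gone. Resistance to TCEP is known from cytochrome b5 and may not apply here, so the gel determines the reductant.

Reduce the batch, desalt thoroughly to remove competing DTT, and label at once with fivefold dye for two hours at room temperature near pH 7.4. After cleanup, expect about one dye per protein and almost none on a cysteine-free control. Low incorporation calls for better reduction or desalting, since longer incubation favors amines. Establish the site by tryptic digestion and tandem mass spectrometry, allowing adducts, including hydrolyzed ones, on cysteine, lysine and the amino terminus.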